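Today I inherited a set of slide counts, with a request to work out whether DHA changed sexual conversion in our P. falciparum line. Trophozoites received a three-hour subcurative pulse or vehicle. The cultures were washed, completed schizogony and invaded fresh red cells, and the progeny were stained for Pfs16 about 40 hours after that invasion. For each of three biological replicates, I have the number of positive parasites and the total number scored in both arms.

I first need to place the staining relative to the exposure. Pfs16 can mislead when rings receive DHA and are scored within that very cycle, because the positive fraction may rise without more gametocytes developing. For that design, I would want day-4 morphology or an independent reporter before believing an increase.

These parasites reinvaded between washout and staining. The cells on the slides belong to the generation after exposure, where Pfs16 remains a reasonable measure of conversion. I can therefore analyse the counts in the ordinary way, with no extra confirmation experiment.

For each arm, I will calculate conversion as 100 × Pfs16-positive parasites / all parasites scored. I will then divide the treated value by its matched vehicle value within each replicate, and present all three ratios with a summary of their spread. The biological replicate is my unit of analysis.

My write-up will describe the outcome as next-cycle conversion following trophozoite exposure, and it will give the timing of both the pulse and the fixation.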